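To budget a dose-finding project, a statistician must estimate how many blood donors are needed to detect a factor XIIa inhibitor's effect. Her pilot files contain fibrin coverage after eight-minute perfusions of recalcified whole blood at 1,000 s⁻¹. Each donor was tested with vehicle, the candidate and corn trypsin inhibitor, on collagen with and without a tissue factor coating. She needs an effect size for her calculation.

Coverage records the fibrin that accumulates between clotting onset and the end of perfusion. On collagen, onset is late and little accumulates. Immobilised tissue factor (TF) advances onset, while factor XIIa can still contribute to fibrin growth.

Let V be vehicle coverage and I be inhibited coverage. The effect is Δ = V − I. Because I cannot be negative, Δ cannot exceed V. Choosing plain collagen for its apparent specificity thus caps the effect near background. TF lifts that cap, and Δ can grow provided the bypass is incomplete.

She should therefore plan around collagen/TF. The algebra does not guarantee a larger effect, and laboratories report mixed outcomes, so she should inspect baselines and Δ(with TF) − Δ(without TF). If corn trypsin inhibitor leaves fibrin unchanged, TF needs adjusting first.

With s as the standard deviation of donors' collagen/TF differences and δ as the reduction worth detecting, n ≈ 7.85(s/δ)² gives 80% power at two-sided 5% significance. Small estimates need refining with a paired t calculation.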